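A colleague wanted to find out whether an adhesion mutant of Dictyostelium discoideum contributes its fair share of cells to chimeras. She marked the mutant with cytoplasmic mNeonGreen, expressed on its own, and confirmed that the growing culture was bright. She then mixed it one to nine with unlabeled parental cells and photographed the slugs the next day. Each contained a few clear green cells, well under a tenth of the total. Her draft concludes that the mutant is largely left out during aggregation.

The count cannot yet support that conclusion, because mutant cells may be present but dark. Unfused mNeonGreen has an exposed C-terminus, and in that form it can fade from most cells by the time slugs form. The few that stay bright look just like a sparsely labeled population, so mixing conceals the failure. A bright growing culture offers no assurance.

She should repeat the experiment with Achilles, the better choice for a fluorophore expressed alone. It can be imaged with 488 nm excitation and a GFP filter. The coaA promoter would give more even labeling than act15, although changing promoters would not save mNeonGreen.

Before mixing anything, she should develop each labeled line undiluted and inspect whole slugs. Not every laboratory sees this fading, so she should measure it with both fluorophores in the same vector, under the same promoter and settings. For about ten slugs each, sampling anterior and posterior, she should divide median background-subtracted intensity by the corresponding median in growing cells. A much lower ratio for mNeonGreen implicates the label. Counts in chimeras become meaningful once undiluted slugs are labeled throughout.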